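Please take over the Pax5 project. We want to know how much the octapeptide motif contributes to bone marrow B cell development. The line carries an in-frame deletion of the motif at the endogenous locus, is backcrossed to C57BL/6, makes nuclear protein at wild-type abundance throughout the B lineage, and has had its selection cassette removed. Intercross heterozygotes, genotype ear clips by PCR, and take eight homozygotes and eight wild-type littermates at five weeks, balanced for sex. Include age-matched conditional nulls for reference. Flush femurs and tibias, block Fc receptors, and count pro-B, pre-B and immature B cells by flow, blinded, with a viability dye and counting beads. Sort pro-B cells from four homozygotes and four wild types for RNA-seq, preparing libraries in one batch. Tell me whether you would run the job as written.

An engineered allele can disturb more than the motif it removes, so I first considered whether this one simply makes less usable Pax5. The deletion is in frame, the cassette is gone, and nuclear protein is at wild-type abundance throughout the lineage. That leaves little room for a dosage or localisation artefact. Linked DNA from the original strain could survive backcrossing, but nothing here suggests that it would affect B cells.

The staining deserves thought because CD19 is itself a Pax5 target. Conditional nulls can lose it, so their arrested progenitors need to be recognised by markers such as B220 and Kit, as is usual for that reference. The deletion mutant retains its DNA-binding and transactivation domains, and the octapeptide is mainly associated with corepressor recruitment. Wholesale CD19 loss is therefore unlikely, and would be obvious in the plots. Fc block binds a receptor that B cells carry, but brief, cold exposure should neither change their numbers nor appreciably alter transcription.

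Flushing leaves some marrow near the bone surface, and beads correct for cytometer sampling rather than extraction losses. However, those losses should be similar in littermates, and stage ratios provide an internal check. At five weeks the marrow is producing B cells vigorously, so all three populations should be plentiful. Ear clipping is too minor and remote to matter, and every genotype receives it.

Sorting can induce stress transcripts, but both groups undergo the same handling and share one library batch. Comparing sorted pro-B cells also largely prevents shifts between stages from masquerading as altered gene regulation. Four per group may miss subtle expression changes, and normal counts would indicate a small contribution under steady conditions, without excluding roles under competition or in mature cells. Those limits fit the question you asked.

I would run the job as written. I am fairly confident that the remaining risks are small, and that it will give an interpretable estimate of the motif's contribution to marrow B cell development.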